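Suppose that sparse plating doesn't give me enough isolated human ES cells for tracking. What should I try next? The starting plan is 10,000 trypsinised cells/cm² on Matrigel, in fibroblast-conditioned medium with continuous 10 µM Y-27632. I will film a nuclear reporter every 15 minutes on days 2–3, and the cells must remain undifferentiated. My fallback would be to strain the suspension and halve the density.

Both fallbacks change only where the cells start. When an arrangement is actively maintained, separating things at the outset does little to keep them apart, because dividing cells make their own neighbours. You need to alter the balance between their hold on each other and their hold on the surface.

ES cell junctions depend on ROCK keeping myosin II active. Your survival additive already acts on that pathway, but on Matrigel, colonies persist at 10 µM. Further dilution would probably give you fewer colonies, and the false impression that these cells cannot grow apart.

Try removing the coating. Although untreated polystyrene is regarded as nonadhesive, sparse human ES cells attach to it in conditioned medium with continuous 10 µM Y-27632, and self-renew mostly as separate cells. Keep your density and filming window, and passage every 3–4 days to limit clustering. Keep the medium too, as it probably supplies attachment factors, and in mTeSR the cells won't attach to bare plastic.

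If you need Matrigel, raise the inhibitor to 20 µM, which loosens junctions there. With either route, confirm Oct3/4 and Nanog expression, and check that colonies re-form on Matrigel once the inhibitor is withdrawn.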